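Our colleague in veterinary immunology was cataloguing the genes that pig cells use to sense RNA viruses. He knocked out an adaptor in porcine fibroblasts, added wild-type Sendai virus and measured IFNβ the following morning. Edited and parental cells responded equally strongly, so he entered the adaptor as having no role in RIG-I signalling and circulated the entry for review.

One virus and one cytokine make the customary test, but wild-type Sendai can drive normal interferon despite a missing contributor. This is known only from one mouse adaptor, so he should check it directly in pig cells. He should compare wild-type virus with established strains lacking the C or V antagonist, matching dose and timing, and include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Alongside IRF3 activation, he needs IL-6 for NF-κB and early IFNα for IRF7. For now, the entry should read "role unresolved".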